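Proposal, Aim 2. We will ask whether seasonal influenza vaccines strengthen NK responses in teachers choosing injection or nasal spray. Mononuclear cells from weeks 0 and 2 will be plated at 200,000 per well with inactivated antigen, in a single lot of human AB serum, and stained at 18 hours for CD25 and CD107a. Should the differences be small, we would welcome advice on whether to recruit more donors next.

Review. The design standardises an input that is also a cause of the outcome. Doing so reduces noise, but an outcome that mostly follows that input will be standardised along with it. Further recruitment then measures a small difference more precisely.

The input in question is the serum's existing anti-influenza IgG, which supports both markers before anyone is vaccinated. With serum fixed, CD107a may rise only slightly and CD25 not at all, and the aim could be abandoned as negative. As it happens, CD25 requires IgG and type I interferon but shows no detectable IL-2 dependence, so it may also miss improved T cell help. Other groups' experience is mixed, and a pilot should test this.

I would divide the aim in two. For the cells, compare 10% intact and protein G-depleted serum from the same lot, with IFN-γ as the primary endpoint, stratified by cytomegalovirus serostatus. In the pilot, depletion should reduce CD107a and CD25, while anti-IL-2 should reduce IFN-γ against an isotype control. Don't promise that depletion will expose a vaccine effect on the original markers, as that hasn't been shown.

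For antibodies, measure CD107a on the same baseline cells with each teacher's week-0 and week-2 plasma. Analyse injection and spray separately, and allow for change in either direction.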